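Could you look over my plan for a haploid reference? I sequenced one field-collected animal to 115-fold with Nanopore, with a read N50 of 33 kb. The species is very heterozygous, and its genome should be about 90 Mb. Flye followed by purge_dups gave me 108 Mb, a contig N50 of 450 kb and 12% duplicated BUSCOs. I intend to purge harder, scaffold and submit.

A reference submitted that way could still present alleles as separate loci, and its joins would span breaks that purging never repaired. Many such breaks arise where divergent haplotypes fork the assembly graph. Your depth should allow you to remove one side of those forks from the input.

Put the flagged haplotigs (redundant allelic contigs) back alongside the primary contigs so that both compete for reads. Align with LAST and last-split, exclude reads assigned to haplotigs, and give everything else, unaligned reads too, to a new Flye run. Continue flagging, filtering and reassembling until purge_dups detects no haplotigs. Revise its cutoffs from the histogram every time, since filtered loci will sit near half depth.

Save all rounds, as the final one may not win. Take the best balance of N50 and low BUSCO duplication among those that preserve completeness. Verify mostly full depth with your unfiltered reads, then polish. The sequence will mix both haplotypes. This approach has had little testing, so judge it against your present 450 kb and 12%.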